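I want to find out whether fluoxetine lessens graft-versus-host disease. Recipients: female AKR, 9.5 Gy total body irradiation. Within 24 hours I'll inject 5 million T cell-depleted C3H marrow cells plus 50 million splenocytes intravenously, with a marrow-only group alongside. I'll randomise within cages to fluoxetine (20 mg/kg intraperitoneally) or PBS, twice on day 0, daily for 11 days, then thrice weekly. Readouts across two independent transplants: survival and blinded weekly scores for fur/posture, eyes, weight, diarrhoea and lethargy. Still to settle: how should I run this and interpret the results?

C3H and AKR are both H-2k, so disease will be driven by donor T cells responding to non-MHC differences and should develop over weeks. The marrow-only mice should recover from irradiation and stay well, setting the baseline for the scores.

Could fluoxetine make mice look better simply by impairing the graft? It would have to cause loss of donor cells while host marrow recovered enough to keep the animals healthy. After 9.5 Gy there is little host capacity for either rejection or recovery, and 5 million marrow cells plus roughly 15 million splenic T cells strongly favour donor takeover. A failed graft would cause pallor, weight loss and death at around two to three weeks, making the drug look worse. Poor engraftment is therefore an unlikely explanation for healthier long-term survivors. Reduced expansion of host-reactive donor T cells would be part of the effect being sought.

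For the run, use age-matched recipients and one pooled cell preparation per transplant, and give PBS at the same volume and on the same schedule. Roughly 12–15 mice per splenocyte arm across both transplants is a starting point for a large effect, to be refined by a power calculation. Check welfare daily, give identical supportive care, and fix humane endpoints and follow-up, say 100 days, in advance. Whoever decides on euthanasia should also be blinded.

Compare survival by a log-rank test stratified by transplant, counting humane endpoints as events. Analyse scores with a repeated-measures model accounting for cage and transplant, with a preset rule for deaths so that losing the sickest mice doesn't improve a group's average.

Lower scores and better survival than PBS, consistent across both transplants and with healthy marrow-only controls, would mean that fluoxetine lessens graft-versus-host disease in this model.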